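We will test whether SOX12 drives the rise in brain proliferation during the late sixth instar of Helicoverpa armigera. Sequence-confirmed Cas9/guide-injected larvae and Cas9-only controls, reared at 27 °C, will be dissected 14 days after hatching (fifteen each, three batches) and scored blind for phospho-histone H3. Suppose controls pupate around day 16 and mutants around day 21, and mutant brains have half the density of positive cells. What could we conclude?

I need to think first about what phospho-histone H3 reports: the cells in mitosis at the moment of dissection. Since brain proliferation rises late in the sixth instar, that signal depends on developmental stage as well as on anything SOX12 does in the brain.

On day 14, the controls are about two days from pupation, which puts them in the late sixth instar, during the rise. The mutants are about seven days from pupation. If their development is slowed evenly, they resemble controls at roughly day 11, since 14 multiplied by 16/21 is 10.7. With a final instar lasting roughly five or six days, that places them early in the sixth instar or even at the end of the fifth. The delay might instead fall entirely within the last instar, but pupation dates alone cannot tell me that.

Now I imagine that SOX12 has no role in brain proliferation and merely affects feeding, growth or hormonal timing. I would still be comparing brains before the rise with brains during it, and could easily see half the density. A lag of three to five days is as long as the process being studied, so it could account for the whole effect. Cas9-only controls and sequence confirmation do not separate these explanations.

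I would conclude that the mutants develop more slowly and have lower mitotic density at day 14, but not that SOX12 drives the rise. To test that, I would record each larva's moult into the sixth instar and sample both groups through it, matching on landmarks such as wandering, gut purge and the prepupal stage. If mutants reach the normal peak later, the difference was timing. If their rise stays blunted at matched stages, that supports a requirement for SOX12 in proliferation.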